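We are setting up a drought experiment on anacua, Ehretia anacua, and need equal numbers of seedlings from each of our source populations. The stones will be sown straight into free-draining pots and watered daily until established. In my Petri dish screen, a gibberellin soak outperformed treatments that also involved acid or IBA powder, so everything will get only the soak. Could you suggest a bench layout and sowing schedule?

Schedule a pilot first, or you could be arranging mostly empty pots. For stony seed, daily watering may flush away gibberellin that a dish retains, and the combinations you rejected could win. This is unconfirmed for anacua, so sow about 70 stones per treatment in your actual pots: untreated, each agent alone, acid plus gibberellin, and all three. Scarify before soaking, and powder last. Water as planned for at least two months, then adopt whichever gives most live seedlings per stone. Use it for every population, randomizing populations within bench blocks.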